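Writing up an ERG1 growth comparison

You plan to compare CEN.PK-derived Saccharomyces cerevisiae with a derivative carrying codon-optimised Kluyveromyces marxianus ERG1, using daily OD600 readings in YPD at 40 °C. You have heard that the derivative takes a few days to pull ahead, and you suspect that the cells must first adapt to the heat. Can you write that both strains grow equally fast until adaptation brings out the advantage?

No. That sentence makes two claims that daily densities cannot support. The pattern itself is firm: under these conditions, the replacement gives no detectable increase in 24-hour OD600 in passages one and two, puts the strain ahead in passage three, and keeps it ahead through passage seven.

Adaptation is a plausible reason, but it is unproven. Equal early rates do not follow either, because a faster culture can level off and be caught by a slower one before the daily reading.

Start five independent cultures of each strain at OD600 0.1 in 20 mL of YPD, shaking at 200 rpm and 40 °C. During the first hot passage, read OD600 every 2 to 3 hours. Curves that separate and then converge would show that the endpoint hides an early difference, whereas overlapping curves would still not prove adaptation. Restart every culture at 0.1 in fresh medium each day until seven passages are complete, and test each passage with a two-sided Welch's t-test.

In the paper, state when the density lead appears, offer adaptation only as a possibility, and base the thermotolerance claim on the later, stable passages.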